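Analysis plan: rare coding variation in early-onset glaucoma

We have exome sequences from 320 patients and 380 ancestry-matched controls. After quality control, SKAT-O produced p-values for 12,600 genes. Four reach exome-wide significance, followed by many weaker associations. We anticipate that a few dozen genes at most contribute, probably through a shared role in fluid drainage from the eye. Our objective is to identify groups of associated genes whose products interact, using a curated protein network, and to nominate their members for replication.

We will use HotNet2 to pick connected genes from a short ranked list. Because diffusion rarely recovers a gene given no heat, and most false findings are null genes supplied as input, the selection rule is fixed in advance.

1. All m p-values will be sorted from smallest to largest. The q-value at rank i will be the minimum of m × p(j)/j over all ranks j ≥ i.
2. Genes present in the network with q < 0.5 will be selected.
3. Should fewer than 20 qualify, the 20 best-ranked network genes will be selected, whatever their significance. We expect this provision to apply, since a test with little power can rank causal genes highly without making them significant.
4. Selected genes will receive heat equal to −log p. All others will receive zero.
5. Subnetworks will be reported at all four values of the edge threshold δ, with persistent members marked, as there is no accepted way to choose one value.
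6. Each member's own association evidence will be reviewed. Strong genes without connected partners will be tabulated separately.
7. Case-control labels will be permuted and the entire pipeline repeated, including selection, to show how readily comparable subnetworks arise by chance.

We will not select at q < 0.05, which would offer little beyond single-gene testing and could leave too few genes for the program to run. We also reject a local false discovery rate inflection point, which is unstable, and a fixed list of 50 or 100, with which more than half of the reported genes may be noncausal.

Support for this rule comes from simulation, and 20 is a practical minimum with no claim to be optimal. Little gain is expected if the causal genes do not lie close together in the network.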